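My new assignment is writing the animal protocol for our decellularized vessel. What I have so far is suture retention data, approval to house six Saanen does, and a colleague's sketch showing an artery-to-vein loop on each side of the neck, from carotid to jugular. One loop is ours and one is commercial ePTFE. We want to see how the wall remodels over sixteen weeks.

Would these does reach week sixteen? By around week four, either kind of loop could have constricted its vein. Two constricted jugulars can mean cerebral edema and euthanasia, so I'm redrawing the sketch with a single loop and one side untouched.

Weekly ultrasound will cover left and right veins. If both tighten, my first worry is the brain, and I call the vet without waiting for symptoms or occlusion.

Not every lab sees this, and its frequency is uncertain. I should review our first does' vein measurements beyond a month to judge for myself.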